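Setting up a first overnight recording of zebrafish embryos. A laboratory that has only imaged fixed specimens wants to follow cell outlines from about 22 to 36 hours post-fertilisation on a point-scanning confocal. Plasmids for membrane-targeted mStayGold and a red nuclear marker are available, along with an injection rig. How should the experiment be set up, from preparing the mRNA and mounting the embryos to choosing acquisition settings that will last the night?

Inject both mRNAs at the one-cell stage, mount in soft agarose and image gently at 28.5 °C. Linearise each plasmid after the polyadenylation signal, make capped RNA with the matching polymerase (SP6 for pCS2), purify it, check it on a gel and freeze aliquots at -80 °C. Start with about 50 pg of membrane and 25 to 50 pg of nuclear mRNA in 1 nl.

At about 20 hours, dechorionate bright, normal embryos. Anaesthetise in 0.016 to 0.02% buffered tricaine and mount several on their sides in a glass-bottomed dish, using 0.8% low-melting agarose cooled to about 35 °C. Free the tails so they can extend, add medium with tricaine and cover. Include 0.003% PTU if pigment would obscure the cells.

Use a 20x to 25x objective, either dry or with an immersion medium that will not evaporate. Start with 488 and 561 nm excitation, 1 Airy unit, 0.3 to 0.5 µm pixels, roughly 1 µs dwell and 1.5 to 2 µm steps every 5 to 10 minutes. Choose the lowest power that gives traceable outlines, as the red marker will probably bleach first.

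Warm the stage for an hour beforehand, allow 30 µm of spare depth for drift, enable autosave and watch the first few stacks. In the morning, compare with unimaged siblings. If development lagged, reduce power or frequency, and if twitching spoiled the recording, co-inject alpha-bungarotoxin mRNA next time.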